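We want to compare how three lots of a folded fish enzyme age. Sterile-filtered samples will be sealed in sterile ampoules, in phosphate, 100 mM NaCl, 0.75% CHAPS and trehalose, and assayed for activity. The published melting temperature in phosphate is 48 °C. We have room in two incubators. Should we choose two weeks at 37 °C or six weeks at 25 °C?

Microbial growth is the usual objection to a longer hold, but your sterile ampoules deal with that. I'd look instead at the concentrated additives missing from the published measurement, because minor chemical effects become substantial when their source swamps the protein. Even ammonium acetate, chosen to give clean mass spectra, slows enzymatic iron-sulfur cluster assembly, possibly through competition for iron.

My suspect here is CHAPS. If it erodes your apparent 11 °C margin, the warmer test would rank lots by the survival of partly unfolded enzyme. At your concentration, it appears to lower the midpoint of the scaffolded wild-type SARS-CoV-2 receptor-binding domain from about 49 to 37 °C, putting a suitable hold near 25 °C.

Provisionally, choose six weeks at 25 °C. Results with other proteins go both ways, so first measure tryptophan fluorescence from 20 to 95 °C in the full formulation, with and without CHAPS. Use 37 °C only if it lies below the onset of unfolding and at least 10–12 °C below the midpoint with CHAPS present.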